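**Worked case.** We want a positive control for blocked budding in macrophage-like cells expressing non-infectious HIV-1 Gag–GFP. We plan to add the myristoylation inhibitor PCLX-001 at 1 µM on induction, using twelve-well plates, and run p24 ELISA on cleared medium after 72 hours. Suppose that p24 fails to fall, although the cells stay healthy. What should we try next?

Start with what the assay includes. A measurement that spans several compartments makes the interesting one look too large. Plant physiologists face this when carbon labelling overstates a leaf's photosynthetic malate, probably because slower pools become labelled as well.

Here, free antigen is counted along with particles, so a successful block could look like failure. Raising the dose risks killing cells, since even 2 µM can be toxic.

Keep the dose and change the readout. In this kind of line, the inhibitor can triple supernatant p24 while leaving no detectable particles, apparently by letting soluble Gag out. Centrifuge cleared medium through 20% sucrose at roughly 120,000 g for an hour, then blot equal shares of the pellets. Accept the control if pelleted Gag drops against vehicle while cellular Gag holds steady.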